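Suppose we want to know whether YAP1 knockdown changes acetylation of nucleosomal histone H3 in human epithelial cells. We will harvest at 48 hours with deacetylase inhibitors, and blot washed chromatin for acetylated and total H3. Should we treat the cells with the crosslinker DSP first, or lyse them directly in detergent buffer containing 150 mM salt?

Whenever a washed pellet is measured, some of its original contents may have been rinsed away and so appear absent. This requires an attachment weak enough to yield to the buffer. YAP1, held indirectly, can be lost, to an extent that varies between laboratories. Its ordinary fractionation should therefore be checked by immunofluorescence, with DSP used if nuclear protein blots as soluble or must withstand harsh washes.

Here, however, YAP1 is only the knockdown target. The protein being measured is a core histone, wrapped in DNA and stable in nucleosomes at this salt concentration. Take the second route: lyse directly, wash as usual, load equal cell equivalents, and divide the acetylated signal by total H3.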